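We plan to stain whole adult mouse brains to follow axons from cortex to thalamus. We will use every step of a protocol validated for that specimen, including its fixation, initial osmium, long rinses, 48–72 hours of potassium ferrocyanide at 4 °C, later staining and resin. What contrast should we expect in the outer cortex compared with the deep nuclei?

A soak lasting days invites a question, because the outside of a large specimen is exposed long before its centre. Ferrocyanide can remove osmium from that outer tissue, and very long baths at room temperature can disintegrate it. The danger arises when a duration is stretched or borrowed without being established for the sample and conditions.

Your duration comes with the cold incubation, rinses and subsequent steps with which it was validated, on the very kind of specimen you have. Room-temperature damage gives you no reason to shorten it. Expect usable membrane contrast in both cortex and thalamus, and carry out the protocol as written.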